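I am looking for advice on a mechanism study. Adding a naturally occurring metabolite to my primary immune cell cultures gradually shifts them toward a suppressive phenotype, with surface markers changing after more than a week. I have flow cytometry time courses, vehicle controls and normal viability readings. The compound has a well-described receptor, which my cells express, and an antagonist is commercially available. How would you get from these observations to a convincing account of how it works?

Block the metabolite's enzymatic conversion and see whether its product restores the phenotype before you buy the antagonist. Over a week, cells may be responding to something they have made from your compound, and receptor inhibition alone cannot distinguish the two.

For example, the slow rise in macrophage CD206 after kynurenine invites an aryl hydrocarbon receptor explanation. The likelier mediator is the cells' own quinolinate, acting through NMDA receptors, loss of Foxo1 and release of PPARγ from repression.

1. Pick the candidate product and one further downstream. Compare both with the parent compound and vehicle at equal, tissue-relevant doses, sampling early and late. Expect the mediator to work sooner than the parent.
2. Quantify products in pellets and supernatants by mass spectrometry, preferably with an isotope tracer, and let their appearance guide your endpoints. Separate any mixed cell types and exchange conditioned media, as one may finish what another starts.
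3. Put most of your effort into six conditions: vehicle, parent and product, each with the converting enzyme active or blocked. For kynurenine, use UPF648 or kynureninase knockout. Confirm that less product forms. Mediation predicts that the parent fails under the block while the product still works.
4. Test suppression of T-cell division as well as markers. For macrophages, try about five T cells to each, aiming for minimal suppression in controls so that an increase is visible.
5. Now examine the active molecule's receptor. Agonists should reproduce its effect with little extra in combination, and antagonists or knockdown should eliminate it.

If no product forms, or the parent works through a verified block, favor direct signaling or a different branch. Treat the kynurenine route as provisional in your system. It derives largely from GM-CSF-grown mouse macrophages, its receptor evidence is mainly pharmacological, and an aryl hydrocarbon receptor contribution has not been excluded.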